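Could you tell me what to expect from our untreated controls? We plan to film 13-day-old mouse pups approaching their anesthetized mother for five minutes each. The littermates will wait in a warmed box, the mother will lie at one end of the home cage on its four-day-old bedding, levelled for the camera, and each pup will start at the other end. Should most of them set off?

They should. Your design does resemble a risky one, in which a single cue has to draw out a response by itself. Tests that leave out the normal accompanying conditions can make a real ability vanish. Improved enzyme-secreting fungi, for instance, can look ordinary as young germlings, probably because they aren't yet secreting heavily enough for the improvement to count.

For that to happen, though, something must be missing. With pups it is the smell of the nest: on entirely clean bedding most may freeze even with their mother present, probably because the place is unfamiliar. Yours will be walking on bedding that they have lived in for four days, so the whole floor already smells of home. Run the trials as planned, and expect most controls to move off toward her.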